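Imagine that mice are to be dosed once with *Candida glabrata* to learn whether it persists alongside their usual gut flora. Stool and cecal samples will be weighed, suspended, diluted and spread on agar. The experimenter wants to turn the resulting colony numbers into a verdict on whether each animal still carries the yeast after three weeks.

A sample of m grams at burden B contains Bm CFU. Suspend it in volume V, dilute D-fold and plate volume v. Assuming even mixing and full recovery, expected colonies are N = Bmv/(DV), so B = NDV/(mv).

Untreated mice can sustain about 10³ CFU/g in the cecum. For 0.05 g, 1 mL and 0.1 mL plated, that gives five colonies undiluted, but usually none at tenfold dilution, inviting needless antibiotics.

Real clearance also gives blanks, and labs differ in whether it occurs. Therefore, pilot locally on plain water and plate undiluted through day 21 before judging.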